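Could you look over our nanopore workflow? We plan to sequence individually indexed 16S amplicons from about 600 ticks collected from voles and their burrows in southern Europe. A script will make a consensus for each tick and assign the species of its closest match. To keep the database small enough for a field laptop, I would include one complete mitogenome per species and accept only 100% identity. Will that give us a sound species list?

It can give wrong names even with flawless consensuses. Ixodes acuminatus 16S is identical to the corresponding region of JN248424.2, deposited as I. ricinus. My own view is that the record is in error there. With it as your only I. ricinus entry, the wrong tick would satisfy your rule.

Put your effort into the database. List the plausible species and search their current names and synonyms for 16S, including short records, since the script cannot report a species you omit. Gather several independently identified sequences for each, filling gaps with two to five morphologically determined specimens.

Trim everything to your amplicon and infer a maximum-likelihood tree with bootstrap support. I would try withholding references that land outside their species, then judge the revised database on known ticks it does not contain.

After the run, add each distinct consensus to the tree. List a species when consensus and hit both cluster with its verified members and its rivals are covered. Keep the remaining ticks in ethanol, tentatively named, for morphology and COI.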